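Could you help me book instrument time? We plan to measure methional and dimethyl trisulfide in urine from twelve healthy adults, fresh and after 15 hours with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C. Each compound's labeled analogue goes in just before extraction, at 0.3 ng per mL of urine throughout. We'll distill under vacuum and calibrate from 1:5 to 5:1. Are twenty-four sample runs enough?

Losses during distillation are the usual worry, but your labeled analogues go in beforehand and will correct for them.

Your count depends more on using one level of standard on both sides of a treatment, which amounts to predicting that the treatment does little. That can seem safe for molecules with no obvious place to carry a glucuronide or sulfate group for the enzyme to cleave off. Yet complex samples hold unidentified material, and what it gives up during a long incubation can't be read from an analyte's formula.

With a spike that matches fresh urine, you have room for a fivefold rise. Anything greater puts a digest above the curve, so most of your twelve pairs could be left without a usable treated value. Diluting the extract won't rescue them, because the ratio stays the same.

Although they lack obvious conjugation sites, expect about 11 times as much methional and 16 times as much dimethyl trisulfide after this treatment. The route is unknown and the factors are provisional, but base your spikes on them. Keep 0.3 ng/mL for fresh urine, and make a second mixture delivering 33 ng of labeled methional and 48 ng of labeled trisulfide per 10 mL of treated urine, after incubation. Book a short session first to bring several individual urines near 1:1. Then book your twenty-four runs with spare slots, and reserve urine from everyone, since donors differ enough that some will need a new spike.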